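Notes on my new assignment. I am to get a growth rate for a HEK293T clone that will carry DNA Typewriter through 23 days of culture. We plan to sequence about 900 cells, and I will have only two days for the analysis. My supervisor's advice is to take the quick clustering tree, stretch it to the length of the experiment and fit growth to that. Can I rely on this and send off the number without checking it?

The advice suits these cells and this recorder. A linearly rescaled UPGMA tree gives growth only slightly above joint inference of topology and times, which would take me around two weeks. What I must resist is polishing the branch lengths with SciPhy on the frozen topology, since that more than doubles the constant-rate estimate.

Still, I shouldn't skip the check. Agreement isn't established across sample sizes or levels of tape saturation, and checking takes a minute.

So I'll build UPGMA from order-aware distances, multiply each branch by 23 over the root height, and fit a birth-death-sampling model with those times held fixed. I'll leave the sampling fraction free, since pinning it to the counted value pulls constant-rate growth down. I won't quote node dates, which can be days earlier than joint inference would put them.

Then I'll take r, birth minus death, and set exp(23r) beside the harvest count and ln(2)/r beside our usual doubling time. If both agree, I'll send the number. Otherwise, I'll ask for time to run the joint analysis.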